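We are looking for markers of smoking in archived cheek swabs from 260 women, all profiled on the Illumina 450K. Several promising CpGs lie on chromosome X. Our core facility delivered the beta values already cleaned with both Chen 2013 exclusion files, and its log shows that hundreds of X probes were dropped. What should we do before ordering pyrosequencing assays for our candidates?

First establish which file dropped those probes. Look up both files' IDs in the array manifest and tally them separately by chromosome. Chen's cross-reactive file includes the sex chromosomes, but the polymorphic file has no entries there, so your X candidates were never screened for variants and could reflect genotype.

Screen them with an up-to-date annotation, after confirming that it has X entries. A 1% minor allele frequency cutoff should flag around 150–180 of the array's X probes, whatever the old file's array-wide rate suggests. Order assays for the candidates that remain.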